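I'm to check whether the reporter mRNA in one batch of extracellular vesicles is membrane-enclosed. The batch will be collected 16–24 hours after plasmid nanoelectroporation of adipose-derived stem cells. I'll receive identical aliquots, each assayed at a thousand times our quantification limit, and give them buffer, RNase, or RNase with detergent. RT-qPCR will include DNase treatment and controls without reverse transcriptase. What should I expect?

Leftover plasmid is the obvious worry, but the DNase and controls address it. What catches my eye is the late collection after a single trigger, since early effects can drain away unobserved. Yeast gene silencing similarly looks weak after prolonged exposure to a probing polymerase, possibly because escapes accumulate.

Here, vesicle mRNA peaks around 8 hours, before particle release, and then falls despite sustained expression. This batch will therefore understate what the cells can load.

But that matters only for a question about yield or capacity. Mine concerns the protected fraction within one batch. Every aliquot shares the same harvest, and there is ample signal. If the mRNA is enclosed, it should largely survive RNase alone and disappear when detergent opens the membranes. I'll keep the collection as planned and express both digests relative to the buffer aliquot.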